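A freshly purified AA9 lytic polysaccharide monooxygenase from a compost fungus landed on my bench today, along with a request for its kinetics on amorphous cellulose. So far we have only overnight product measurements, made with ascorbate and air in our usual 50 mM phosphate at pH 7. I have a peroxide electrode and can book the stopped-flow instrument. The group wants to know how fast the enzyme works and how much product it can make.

The overnight numbers probably reflect peroxide generation and could understate capacity a hundredfold. Adding peroxide fixes that, but may expose the buffer. Phosphate can slow reduction about tenfold and accelerate inactivation without changing initial rate, so I need to measure those three things separately.

First, I will prepare MOPS as my reference, alongside phosphate and Bis-Tris, matching pH and temperature.

Second, I will titrate 0–500 mM phosphate into MOPS containing 2 µM enzyme, 1 mM 2,6-dimethoxyphenol and 50 µM peroxide, reading initial slopes at 469 nm. Inhibition here will not prove slower cellulose cleavage.

Third comes the central experiment. I will record complete electrode traces on cellulose in each buffer with 100 µM ascorbate and 50–100 µM peroxide. I will dilute the enzyme until the initial slope is resolved, to about 50 nM if it is fast.

Fourth, wherever a trace flattens with peroxide remaining, I will add fresh enzyme. Renewed consumption indicates inactivation.

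Fifth, I will vary ascorbate from 25 to 800 µM, then vary cellulose separately. A buffer gap that widens as either falls suggests limiting reduction, although that pattern is established for cyanide and only inferred for phosphate. I will be wary of generous yields at high ascorbate, where copper released from damaged protein can generate extra peroxide.

Sixth, I will follow reduction by anaerobic stopped-flow fluorescence. The slope of observed rate constant against ascorbate concentration gives k_red. Reduction should not limit output if k_red × [ascorbate] greatly exceeds v/n, where v is turnover rate per enzyme and n is cleavages per reduction, around twenty but lower when substrate is scarce.

My report will list reduction, initial rate and total turnover by buffer, without any blanket correction. The evidence rests on very few enzymes at one pH, and some barely respond, so I cannot assume a family rule.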